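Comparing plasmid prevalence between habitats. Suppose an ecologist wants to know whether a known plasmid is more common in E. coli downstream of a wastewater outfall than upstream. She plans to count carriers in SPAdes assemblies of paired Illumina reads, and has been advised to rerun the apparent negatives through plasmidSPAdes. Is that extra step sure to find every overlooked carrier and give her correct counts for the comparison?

It is not. She should expect it to recover about half of the plasmids missing from the standard assemblies. The step is worth taking because SPAdes can exclude a whole E. coli plasmid from both contigs and graph even when the reads support its reconstruction. Each such omission lowers a site's apparent prevalence.

For every apparent negative, she should remove adapters, trim at Phred 20 and give the paired reads to plasmidSPAdes with default settings. Each resulting bin, or predicted plasmid, is aligned to the target with QUAST. Recall is aligned length over plasmid length, and precision is aligned length over bin length. A harmonic mean of at least 0.95 marks a correct reconstruction. The original positives stand, since plasmidSPAdes misses other plasmids.

An unsuccessful reconstruction is inconclusive and calls for mapping the reads to the target. Nearly complete coverage, including plasmid-specific regions, indicates likely carriage. She should compare the sites after adding these recovered and likely carriers, counting an isolate as "not detected in the reads" only where the specific regions are uncovered despite good chromosomal depth.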